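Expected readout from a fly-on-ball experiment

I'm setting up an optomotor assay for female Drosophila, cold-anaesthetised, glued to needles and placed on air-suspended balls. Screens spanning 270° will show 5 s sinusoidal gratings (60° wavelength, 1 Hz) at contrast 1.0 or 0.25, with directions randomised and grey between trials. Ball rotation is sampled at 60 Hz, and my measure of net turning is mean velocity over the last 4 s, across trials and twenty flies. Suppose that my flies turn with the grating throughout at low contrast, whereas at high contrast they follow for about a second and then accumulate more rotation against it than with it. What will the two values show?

Taking the grating's direction as positive, net turning will be positive at contrast 0.25 and negative at contrast 1.0.

At low contrast, the flies follow throughout your averaging window. At high contrast, the first second of following falls almost entirely outside it, leaving the period when rotation against the grating predominates.

Could a few fast saccades supply that opposing rotation? They could, but mean velocity is simply total signed rotation divided by 4 s, so it is negative whether the turns are abrupt or smooth. That distinction would matter for a claim about steady turning, but you are measuring net turning. Align leftward and rightward trials to stimulus direction before averaging, and the two values will have opposite signs.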